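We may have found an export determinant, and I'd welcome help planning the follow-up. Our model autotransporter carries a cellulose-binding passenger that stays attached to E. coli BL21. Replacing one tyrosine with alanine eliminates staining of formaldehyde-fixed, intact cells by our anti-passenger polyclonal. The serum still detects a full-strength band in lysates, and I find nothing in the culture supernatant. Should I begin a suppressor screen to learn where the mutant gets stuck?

Establish that it is stuck first. An attached passenger should leave the supernatant empty anyway. Your serum could also miss a functional surface passenger whose changed conformation hides its epitopes, yet recognize it perfectly once denatured. That mechanism is inferred from little evidence, so let these experiments decide.

Begin by adding 20 µg/mL proteinase K to intact, unfixed BL21 at 10^9 cells/mL and 37°C. Sample over time, inhibit the protease and blot with your serum, including untreated lanes. Read the mutant where wild-type passenger is gone but a protease-sensitive periplasmic protein remains. Run permeabilized cells in parallel to prove that the mutant is digestible.

Meanwhile, place triple FLAG near each passenger's C terminus, clear of the tyrosine. Provided expression is unchanged, double-stain intact cells with anti-FLAG and serum, beside untagged and known export-defective controls.

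Surface digestion or FLAG staining, preferably both, means it is exported. Start your screen only if both are negative and permeabilization allows digestion. A split result leaves the question open.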